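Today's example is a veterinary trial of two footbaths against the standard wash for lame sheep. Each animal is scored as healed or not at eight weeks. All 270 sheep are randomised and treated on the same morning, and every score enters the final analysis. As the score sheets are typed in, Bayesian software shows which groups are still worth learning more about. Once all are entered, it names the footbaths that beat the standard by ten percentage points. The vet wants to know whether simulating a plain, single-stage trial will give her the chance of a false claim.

Ask yourselves what that running display can change. In some trials, it determines who gets treated next, because arms are dropped when more data seem unlikely to reduce the expected loss from a wrong decision. That can push familywise type I error above target, even with a fixed total and the same final rule. The probable reason is that an arm with a lucky start stops recruiting, keeps its flattering estimate and is selected anyway. There, you would enlarge the first stage until the error was controlled, and only afterwards tune any stopping threshold.

But these sheep are all treated on one morning, and every score counts. The display cannot freeze an estimate. The final data would be identical with the screen switched off.

So her single-stage simulation is right. She should give all three groups the standard healing rate, generate their outcomes, apply her final rule, and count how often any footbath is named. Five thousand runs give a standard error of about 0.3 percentage points near 5%. She then repeats this with a worthwhile improvement to check power.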